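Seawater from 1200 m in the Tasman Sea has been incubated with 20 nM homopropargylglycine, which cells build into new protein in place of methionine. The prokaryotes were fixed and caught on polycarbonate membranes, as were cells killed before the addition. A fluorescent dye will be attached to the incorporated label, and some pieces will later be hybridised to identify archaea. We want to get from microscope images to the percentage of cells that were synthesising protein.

Most people would embed the membrane, click with standard azide and count glowing cells in place. To see why this undercounts, write a cell's brightness as I = B + k × e × H. Here B is background, H is incorporated label, e is click efficiency and k converts bound dye to brightness.

A cell is detected when its signal exceeds some margin M above background, so it needs H > M / (k × e). Higher background brings more noise and raises M. Deep cells have small H, so many lie near this limit, and we must raise e and lower B.

To raise e, click for 30 minutes with 5–10 µM picolyl azide dye, which chelates the copper catalyst. Expect roughly twice as many detections.

To lower B, click and wash before embedding, since prior agarose approximately doubles it. After any hybridisation, dry the membrane cell-side down on 3% gelatine-coated glass and peel it off, for a roughly threefold reduction.

Finally, set M so that under 2% of killed cells pass, and calculate 100 × positive DAPI cells / all DAPI cells, scoring at least 800 per replicate. These factors rest on little replication, so check them and cell recovery on spare wedges.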